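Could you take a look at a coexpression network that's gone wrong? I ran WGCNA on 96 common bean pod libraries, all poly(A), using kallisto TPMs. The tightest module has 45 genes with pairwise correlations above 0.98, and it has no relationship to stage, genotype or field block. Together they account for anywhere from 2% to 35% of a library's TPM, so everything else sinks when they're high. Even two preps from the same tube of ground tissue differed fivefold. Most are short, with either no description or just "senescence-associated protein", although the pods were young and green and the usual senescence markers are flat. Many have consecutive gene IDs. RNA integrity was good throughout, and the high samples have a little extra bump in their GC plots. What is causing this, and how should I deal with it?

This is almost certainly variable rRNA carryover from poly(A) selection. Plant rDNA fragments are often misannotated as "senescence-associated protein", and the consecutive IDs, GC bump and differences between preps all fit.

Confirm by BLASTing the 45 nucleotide sequences against nuclear and organellar rRNA, and plotting the module eigengene against each library's rRNA fraction from SortMeRNA.

Remove all gene models matching rRNA, then renormalize, since simply dropping the module leaves the other TPMs distorted and falsely correlated. Import the kallisto counts with tximport, filter out rRNA and weakly expressed genes, apply DESeq2's variance stabilizing transformation, and rerun WGCNA with a newly chosen soft threshold.

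If modules still track rRNA fraction, regress it out. The worst libraries need more sequencing only if too few useful reads remain.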